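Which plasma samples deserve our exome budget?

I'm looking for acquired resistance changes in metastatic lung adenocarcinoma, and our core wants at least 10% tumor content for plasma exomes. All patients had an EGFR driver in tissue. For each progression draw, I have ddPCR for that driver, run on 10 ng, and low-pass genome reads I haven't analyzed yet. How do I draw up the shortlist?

Best answer: The standard shortcut is to double the mutant allele fraction and discard the negatives, but that can throw away good exome candidates. A blank at EGFR sets no ceiling on tumor signal elsewhere.

Run ichorCNA on everything, adding two kinds of control: patients known from other evidence to have minimal burden, and healthy people left out of your panel of normals. Their scores show what "almost nothing" looks like in your hands. It could be zero, or it could be about 5%, which even 6× coverage and low-purity starting values may not fix.

Shortlist draws that reach 10% and stand well clear of those controls, whatever their droplets showed. For the negatives among them, calculate the chance of having sampled no mutant copies as exp(−300 × ng × expected allele fraction). With 10 ng and an expected 0.05, that is exp(−150), so scarce input is no explanation. Look for matching copy number changes in tissue or another draw before paying. How often such misses are real, and why they happen, remains unsettled.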